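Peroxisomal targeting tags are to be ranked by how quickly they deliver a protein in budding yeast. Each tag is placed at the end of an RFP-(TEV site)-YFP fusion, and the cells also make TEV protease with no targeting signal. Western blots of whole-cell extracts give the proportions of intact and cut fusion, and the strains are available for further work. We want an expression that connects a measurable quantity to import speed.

A new reporter molecule has three possible histories. It is cut in the cytosol, imported and left intact, or imported and then cut. The third is plausible because peroxisomes accept folded proteins with their partners, so bound protease probably enters too, although this has not been shown directly.

The probability that import comes first is f = k_import/(k_import + k_cut). If a share q of imported molecules is cut later, the blot reports a cleaved fraction of 1 − f + qf. As q approaches one, f drops out, and even a tenfold difference disappears.

Location does not depend on q. Early cleavage strands RFP outside, while late cleavage leaves it inside, so f is approximately the peroxisomal share of RFP.

Take confocal images, outline peroxisomes using YFP, and measure B, the background-corrected ratio of peroxisomal to cytosolic mean RFP brightness. Since amount is brightness times volume, f = Bv/(Bv + 1 − v), where the peroxisomal volume fraction v is roughly 0.0085. At matched reporter and protease levels that leave both pools measurable, the faster tag has the higher f.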